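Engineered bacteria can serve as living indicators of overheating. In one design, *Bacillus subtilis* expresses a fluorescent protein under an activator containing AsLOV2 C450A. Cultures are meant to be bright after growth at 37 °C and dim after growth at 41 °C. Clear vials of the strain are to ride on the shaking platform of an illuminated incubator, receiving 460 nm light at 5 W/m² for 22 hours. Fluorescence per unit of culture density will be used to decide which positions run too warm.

The indicator vials must be shielded from light for the whole incubation. Otherwise a dim culture could mean either overheating or illumination.

C450A is often chosen for thermal devices because it cannot form the usual bond between cysteine and flavin. It can nevertheless adopt a lit-like state during hours of modest blue light, probably by flavin photoreduction. For a dark-active protein, light and heat then give the same off signal. The evidence for such hybrids is narrow and comes from *E. coli*, so the response in *Bacillus* must be checked as follows.

1. Calculate the dose as irradiance times duration. Here, 5 W/m² × 79,200 s is nearly 400 kJ/m². About 350 kJ/m² can cause switching, and smaller doses cannot be assumed safe because the threshold is unknown.
2. Assume provisionally that clear vials will be dim even at 37 °C. Repression of tenfold or more is a starting estimate, inferred from the thermal response.
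3. Fit opaque covers that allow gas exchange. Brief room light during the final reading should matter little.
4. Calibrate with covered vials at 37 °C and 41 °C, plus clear, illuminated vials at 37 °C. Measure the liquid temperature, since lamps and covers can both alter it.
5. In every condition, include a strain with the uninterrupted activator to detect nonspecific effects, and one with no activator to establish background.
6. Divide fluorescence by density, and obtain fold repression by dividing the covered 37 °C value by the treated value. Specific switching brings the indicator toward background while the uninterrupted activator remains high.
7. If clear vials are essential, test several exposure lengths up to the full 22 hours, and accept them only if output is unaffected.

With light excluded and the controls behaving properly, a dim vial can reasonably be read as evidence of a warm position.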